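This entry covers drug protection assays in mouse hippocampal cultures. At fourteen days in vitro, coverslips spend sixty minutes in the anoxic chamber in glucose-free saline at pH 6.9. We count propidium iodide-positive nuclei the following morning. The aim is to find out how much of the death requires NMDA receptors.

1. Block with 50 µM pure D-AP5. Racemic stocks contain L-AP5, which shares glutamate's ability to potentiate the acid-gated channel ASIC1a at this pH.
2. Match final pH within 0.02, because small mismatches mimic potentiation.
3. Run vehicle and D-AP5 in both wild-type and ASIC1a-knockout cultures. Protection confined to knockouts suggests a hidden NMDA contribution.
4. Assay medium glutamate. Blockers without direct ASIC effects can still raise it during deprivation, increasing ASIC-dependent death. Evidence is limited, so check your knockout groups before interpreting failed protection.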